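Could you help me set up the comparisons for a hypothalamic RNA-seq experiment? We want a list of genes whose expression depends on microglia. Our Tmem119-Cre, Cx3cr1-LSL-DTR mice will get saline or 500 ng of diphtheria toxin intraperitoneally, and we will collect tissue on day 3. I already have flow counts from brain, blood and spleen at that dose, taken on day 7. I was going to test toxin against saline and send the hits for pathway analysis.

Before calling those genes microglia-dependent, you need to know what else the injection removes. Adult lung interstitial macrophages express both your drivers and are depleted by about a tenth of your dose. Expect your comparison to include their loss. Your existing counts omit the lung, and by day 7 it might have recovered anyway.

1. Search expression data from across the body for cells with both Tmem119 and Cx3cr1. Give priority to those with current Cre protein and strong Cx3cr1 activity, since a lineage label alone does not predict death. Collect their organs, always including lung.

2. Before sequencing, run a pilot with one injection of 0, 50, about 150 or 500 ng per mouse. Give toxin to littermates without the receptor as well.

3. Take brain and peripheral samples from the same animals on days 1, 3 and 7. Day 1 is essential, because after a low dose the lung cells begin returning around day 3.

4. From live CD45-positive lung cells, set aside the F4/80-positive, CD11c-high alveolar macrophages, which would swamp the signal. Gate the remainder on low side scatter, CD11b and F4/80. Split CD64-positive interstitial macrophages by CD206 and CD64-negative monocytes by Ly6C. Track inflammation with neutrophil and eosinophil counts.

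5. Compare absolute numbers across doses, including hypothalamic microglia. Do not assume that 500 ng removes most of them.

6. Unless a dose proves selective, sequence four groups: saline, toxin-treated receptor-negative, low dose and high dose. First verify that the low dose keeps lung macrophages depleted and microglia intact through collection.

7. Test each dose against the controls, then high against low. Flag genes that also shift at the low dose, since microglial loss is unlikely to be their only cause.

Take the genes specific to the high dose into pathway analysis as candidates. That dose can also reduce lung monocytes, which the low-dose group does not control for. Whether lung macrophage loss alters hypothalamic transcription is not established, and this design lets you examine it.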